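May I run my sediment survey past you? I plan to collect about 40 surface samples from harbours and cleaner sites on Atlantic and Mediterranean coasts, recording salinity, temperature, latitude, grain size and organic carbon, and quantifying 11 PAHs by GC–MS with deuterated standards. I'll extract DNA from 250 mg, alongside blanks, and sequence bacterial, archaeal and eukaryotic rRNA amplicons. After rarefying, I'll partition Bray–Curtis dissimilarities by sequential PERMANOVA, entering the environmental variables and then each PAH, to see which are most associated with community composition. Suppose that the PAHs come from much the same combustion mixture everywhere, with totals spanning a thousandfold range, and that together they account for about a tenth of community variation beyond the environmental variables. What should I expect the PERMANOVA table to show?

The obvious expectation is that salinity, temperature and the other environmental variables take their shares, and then the 11 PAH rows divide up that extra tenth, with the most influential compounds standing out. A thousandfold range certainly gives you a good gradient to work with.

But can the model tell those compounds apart? It would need sites where one PAH is high relative to the others. With much the same mixture everywhere, each concentration is nearly a fixed fraction of the total, and modest differences in proportions are tiny beside a thousandfold range. You effectively have 11 copies of one variable. Sequential PERMANOVA credits each term only with what earlier terms left unexplained, so the first PAH collects the shared signal. Enter phenanthrene first and it looks like the driver; enter pyrene first and pyrene does. Marginal tests won't rescue the ranking, because each compound adds almost nothing once the other ten are included.

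Those redundant rows won't be exactly zero, either. With 40 samples and five environmental variables, you have 34 degrees of freedom left, so even a meaningless predictor picks up roughly 3% of the remaining variation. I'm therefore taking your tenth as adjusted for the number of terms. If it is a raw R² summed over 11 rows, it could easily be chance.

I would enter log total PAH, or the first principal component of the log concentrations, as one term after the environmental variables. A correlation matrix and a few reordered runs will make the redundancy visible. Separating compounds would take sites with contrasting sources or spiked microcosms.

So expect whichever PAH you enter first to take most of any real association, with the other ten small and mostly nonsignificant. That ranking reflects your entry order, and the survey can support an association only with the PAH mixture as a whole.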